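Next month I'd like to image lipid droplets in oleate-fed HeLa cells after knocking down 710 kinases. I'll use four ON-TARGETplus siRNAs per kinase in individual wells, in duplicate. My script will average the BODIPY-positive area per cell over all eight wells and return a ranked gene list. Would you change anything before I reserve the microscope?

Your script keeps only gene averages, so separate wells may quadruple your imaging without improving the ranking. Pools of four can do just as well in HeLa kinome screens, though labs' findings conflict. First image a plateful of random kinases in both layouts, in duplicate. Compare how each correlates with averaged independent siRNAs from another company, bootstrapping the difference over genes. Enlarge an undecided pilot, and retain singles if they are clearly better. If a meaningful loss is ruled out, reserve time for duplicate pools and for confirming hits with new sequences.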